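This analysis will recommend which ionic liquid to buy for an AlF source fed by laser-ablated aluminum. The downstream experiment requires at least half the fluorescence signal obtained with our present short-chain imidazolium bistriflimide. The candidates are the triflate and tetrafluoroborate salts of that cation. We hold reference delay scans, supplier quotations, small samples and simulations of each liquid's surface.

Candidates will be judged on measured yield for each anion. Simulated exposure would favor the wrong purchase, because triflate exposes nearly as much fluorine as bistriflimide but gives roughly a tenth of the AlF, while tetrafluoroborate exposes much less and roughly matches it. We will multiply the reference signal by 0.07–0.10 and 0.9–1.3, respectively, so only tetrafluoroborate provisionally passes. Because these ranges derive from a single apparatus, we will alternate each sample with the reference at our operating fluence and order only a liquid whose delay-integrated ratio exceeds 0.5.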